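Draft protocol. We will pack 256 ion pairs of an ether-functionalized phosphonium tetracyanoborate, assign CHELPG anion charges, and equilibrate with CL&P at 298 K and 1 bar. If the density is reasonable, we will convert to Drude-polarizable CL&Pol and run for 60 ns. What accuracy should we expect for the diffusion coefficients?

Comments. The charges are approved under one physical model and then used under another. A potential fit can misassign shielded atoms and still pass a fixed-charge test, while induced dipoles probably amplify the fault afterwards.

Boron and carbon are shielded here, and the density check comes too early to help. After conversion, expect aggregated anions and diffusion roughly four to seven times too slow, making a fluid electrolyte look poor. This anion needs atomic dipole moment corrected Hirshfeld (ADCH) charges, so revise as follows.

1. Calculate ADCH charges for the optimized anion, averaging equivalent atoms and keeping the total at −1.
2. Add Drudes afterwards, with each core and Drude summing to the ADCH value.
3. Scale only cation–anion Lennard-Jones well depths, and verify the generated coefficients.
4. Check the polarizable liquid for increased anion–anion contacts, and compare its density and diffusion with experiment.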